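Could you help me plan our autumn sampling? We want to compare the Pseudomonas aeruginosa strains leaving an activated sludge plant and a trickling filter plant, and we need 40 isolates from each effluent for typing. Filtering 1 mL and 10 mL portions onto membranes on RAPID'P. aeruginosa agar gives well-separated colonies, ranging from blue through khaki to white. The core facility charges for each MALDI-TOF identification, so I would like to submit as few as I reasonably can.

Your colonies arise from cells trapped on a filter, which sits between them and the selective agar. Some effluent bacteria can grow there even though they fail on the agar itself. The filter may slow the selective agents, or neighbours may provide nutrients, but the cause is unproven. Because P. aeruginosa almost always grows either way, a direct restreak will save you identification fees.

On the first day, filter both volumes and incubate for 21 ± 3 hours at 41.5 °C.

On the second day, choose membranes showing 10–80 colonies and take 60 picks per plant, which is 1.5 for each isolate required. Accept blue, green, brown and anything in between. Above all, include the khaki ones. Despite the manufacturer's description, most true colonies from effluent have a brown tint, and the plain blue or green ones are usually something else. Streak the picks directly on fresh plates of the same agar, no more than eight on each, under the same conditions.

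On the third day, retain streaks that have grown with an accepted colour. About a quarter will have failed, leaving some 45 per plant. Submit these for MALDI-TOF and expect around 40 to be confirmed.

Those yields are only planning figures from a narrow evidence base, so it is worth paying for one fuller check at the start. Have every colony on several membranes identified, white ones included, and grow each on non-selective agar alongside so that failures remain available. Sort them into true and false positives (TP, FP) and negatives (TN, FN), once for the membrane reading and once after restreaking. Sensitivity, TP/(TP+FN), should hardly move. Specificity, TN/(TN+FP), should rise, and the false share, FP/(TP+FP), should drop steeply. Revise the number of picks for each plant accordingly, and recheck if you ever switch agar or temperature.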